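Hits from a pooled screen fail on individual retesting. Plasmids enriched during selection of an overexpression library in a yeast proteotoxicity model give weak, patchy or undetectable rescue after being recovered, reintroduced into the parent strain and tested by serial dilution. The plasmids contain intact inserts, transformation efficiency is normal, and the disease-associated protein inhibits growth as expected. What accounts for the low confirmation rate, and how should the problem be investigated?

Most likely, many plasmids hitchhiked in cells that escaped toxicity on their own. Pooled selection strongly enriches such cells, and retransformation leaves their advantage behind. In order of likelihood, the causes are:

1. The host escaped through reduced expression, a damaged toxic construct or, in polyQ models, spontaneous loss of [PIN+]. Shorter selection and two integrated copies of the construct limit takeover.
2. Rescue is real but small. A 10% advantage per generation gives nearly sevenfold enrichment over 20 generations, yet barely shows in spots. Measure it by competition against empty vector.
3. The retest conditions differ. Match the screen's medium, preculture and induction strength. In a polyQ model with both genes under GAL, aggregation can outrun a real suppressor, leaving only scattered colonies. Count those against empty vector, and respot both strains after an overnight galactose preculture.
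4. Copy number varies, or the original cell carried several plasmids. Test six transformants, use CEN vectors and sequence several bacterial clones per recovery.

The quickest diagnostic is to cure about ten original isolates of their library plasmid, using 5-FOA if only that plasmid carries URA3. Spot them beside the uncured isolates and fresh transformants, with empty vector and a known suppressor. Resistance that survives curing belongs to the host, so check the toxic protein's expression. With polyQ, the plasmid may itself have promoted [PIN+] loss, so try the preinduced retest before discarding it. Resistance that disappears points to the other causes. If only pools remain, select an empty vector pool to measure background escape.

If escape dominates, rescreen three independently transformed pools for about 10 generations and pursue only genes enriched repeatedly, or switch to an arrayed screen.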